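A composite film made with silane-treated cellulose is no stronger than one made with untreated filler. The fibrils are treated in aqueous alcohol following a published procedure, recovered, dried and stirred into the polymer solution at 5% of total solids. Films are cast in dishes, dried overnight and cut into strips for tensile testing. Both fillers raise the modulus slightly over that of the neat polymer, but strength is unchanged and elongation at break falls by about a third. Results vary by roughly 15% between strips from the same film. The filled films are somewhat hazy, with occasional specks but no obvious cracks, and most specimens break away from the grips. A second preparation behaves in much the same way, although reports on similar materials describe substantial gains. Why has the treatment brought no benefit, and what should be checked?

Most likely the fibrils aggregated irreversibly on drying. The specks, haze and lower elongation suggest clumps that initiate failure and mask any improvement in adhesion. Check these in order:

- Compare both films between crossed polarizers for bright clumps. If present, solvent-exchange never-dried fibrils into the casting solvent after treatment and mix at high shear. Heat-cure the finished film if the polymer allows.
- Confirm that silane survives washing, using XPS or silicon analysis, since cellulose obscures the main infrared bands. If little remains, revisit hydrolysis and curing, typically at 110 °C.
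- Check that the silane's functional group bonds or mixes with your polymer, and change it if not.

Your scatter could hide modest gains, so test at least five equally conditioned strips from each of three films. If clumps persist, try 1 to 2% filler.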